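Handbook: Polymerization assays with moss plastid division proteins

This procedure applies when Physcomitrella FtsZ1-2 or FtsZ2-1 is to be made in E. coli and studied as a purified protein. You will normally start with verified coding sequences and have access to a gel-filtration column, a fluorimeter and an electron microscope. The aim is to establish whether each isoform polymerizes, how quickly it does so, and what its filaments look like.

Most people first try a standard FtsZ buffer at pH 6.5–7.5 and add KCl if it clouds. Both moss proteins aggregate near neutrality, and extra salt also precipitates them.

1. Express cleavable His₆-SUMO fusions by autoinduction at 22–25 °C. Omit the first 86 residues of FtsZ1-2 or 42 of FtsZ2-1, which are predicted transit peptides.
2. Lyse and purify in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, because protein can be lost long before the assay. Titrate with KOH, since sodium inhibits activity.
3. Cleave the tag with 0.5 mM GDP present for stability.
4. Before gel filtration, compare pH 9.5/150 mM KCl with pH 10.5/50 mM KCl by spinning aliquots and measuring soluble protein. Each isoform's preference is uncertain.
5. Assay in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, which supports both isoforms. Add 5 mM GTP to 7.5 µM protein at 25 °C and record scattering at 350 nm.
6. Confirm by negative staining that filaments require GTP, because aggregates scatter too.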